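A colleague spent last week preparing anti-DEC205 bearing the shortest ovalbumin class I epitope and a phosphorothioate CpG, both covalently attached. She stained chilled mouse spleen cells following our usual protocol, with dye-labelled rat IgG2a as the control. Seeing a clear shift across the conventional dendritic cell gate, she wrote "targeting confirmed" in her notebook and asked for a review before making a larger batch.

Put the same peptide and CpG, at similar loading, on the control IgG2a and repeat the stain. Each cargo can attach to dendritic cells independently, even when they are chilled, and with CpG present the two conjugates may look nearly identical. Her present control lacks both cargoes, so the shift does not establish targeting.

She should also split the gate by CD8α and include anti-DEC205 without cargo to show the true receptor pattern. Next, she should assign the signal by competition at a subsaturating conjugate dose. Cells get a 15-minute head start with unlabelled anti-DEC205 at 100 µg/ml, unbiotinylated free peptide at 15 µM, or non-stimulatory phosphorothioate oligonucleotide at 5 µM. Mixtures are needed too, as a remaining route can conceal a blocked one. For each subset, she can divide the drop in median fluorescence by the unblocked signal above background.

Scale-up should wait. If free peptide competes, a full-length genetic fusion or longer peptide is the better starting material. Neither prevents binding through attached CpG, so the finished product will need retesting.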